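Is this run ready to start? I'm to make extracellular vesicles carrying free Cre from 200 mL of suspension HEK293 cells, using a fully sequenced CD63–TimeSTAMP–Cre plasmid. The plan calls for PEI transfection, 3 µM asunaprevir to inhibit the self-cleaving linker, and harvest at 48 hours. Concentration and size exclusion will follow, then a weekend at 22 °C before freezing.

A frameshift would be the first fear with such a long fusion, but the sequencing covers that. What I can't take for granted is that the finishing step has been moved from the culture to the storage tube. A process suppressed while a particle forms may never get going in the purified material, however long it's given.

In this run, all the free Cre is supposed to come from that weekend, and with this construct it won't. Vesicles produced under asunaprevir remain almost entirely uncleaved after washing and days of incubation, even at 37 °C. Nobody has established why. I'd be freezing 200 mL worth of anchored Cre and labelling it free.

The plan needs changing, then. The drug comes out of every step, since untreated cells load free Cre anyway, apparently cutting slowly enough for some sorting to happen first. The weekend goes too, because even drug-free vesicles release nothing more once isolated. I'll keep the 48-hour harvest and freeze directly after the column, with a small 3 µM flask alongside as my uncleaved control. On a blot of equal particle numbers, I'll judge the batch by its 38 kDa free Cre band. A weak band will mean a new production run, preferably with a DnaB mini-intein linker.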